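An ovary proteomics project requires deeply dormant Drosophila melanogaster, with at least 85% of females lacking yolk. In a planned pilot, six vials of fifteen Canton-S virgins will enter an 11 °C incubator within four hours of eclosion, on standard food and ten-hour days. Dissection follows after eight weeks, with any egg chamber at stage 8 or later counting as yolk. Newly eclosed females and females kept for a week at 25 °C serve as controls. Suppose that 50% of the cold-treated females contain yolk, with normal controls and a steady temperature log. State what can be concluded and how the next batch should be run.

A female enters the cold within four hours of eclosion, before her ovaries have begun making yolk. A late start is therefore an unlikely explanation, and the newly eclosed controls support that. The warm controls show that the stock matures normally and that yolk is being recognized, while the steady log argues against an accidental warm spell.

What happens to her over the next fifty-six days? In the first few weeks, oogenesis is largely held back. But dormancy in this species is shallow, and 11 °C slows her physiology without stopping it. She can still feed, make yolk proteins and gradually advance her oldest egg chambers. Arrest can weaken even under constant cold and short days, and a single chamber reaching stage 8 is enough to change her score. The long wait intended to deepen dormancy may instead give her time to leave it.

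Could the food be responsible? It may dry out over two months, but poor nutrition generally suppresses yolk production, so that fits badly. Could it be chance? If most of the ninety females survive, 50% is far from 85%, even allowing for some variation between vials. Moving the scoring boundary to a later stage would improve the number, but would leave yolk in the proteomics samples.

At dissection, however, a female that arrested and then resumed looks much like one that never fully arrested. The pilot would establish that this protocol misses the target at eight weeks. Gradual escape is the likeliest explanation, but a single endpoint cannot prove it or show that Canton-S is unsuitable.

I would run the next batch with the same stock, temperature, day length and scoring, and harvest at three weeks. Dissect six vials first, keeping the ovaries cold, with the proteomics flies still in the incubator. If at least 85% lack yolk, collect the rest immediately, retaining only yolk-free ovaries. If they already fall short, duration is not the whole problem, and the following batch should be tried at 10 °C.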